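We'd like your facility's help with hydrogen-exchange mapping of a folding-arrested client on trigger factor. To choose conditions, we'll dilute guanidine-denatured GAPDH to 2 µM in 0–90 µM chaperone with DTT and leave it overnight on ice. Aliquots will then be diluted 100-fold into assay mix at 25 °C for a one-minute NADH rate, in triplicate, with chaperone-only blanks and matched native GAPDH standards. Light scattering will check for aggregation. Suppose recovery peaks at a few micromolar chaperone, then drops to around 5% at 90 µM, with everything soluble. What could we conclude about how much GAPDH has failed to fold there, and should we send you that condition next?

An NADH rate counts active GAPDH, which essentially means assembled tetramer. To get there from guanidine, a chain has to fold and then find partners, and trigger factor could interrupt either step. At 90 µM against 2 µM client, even weak binding to an exposed subunit interface could hold largely folded monomers or dimers apart. A night on ice adds to that risk, since cold can weaken GAPDH subunit association.

The assay itself seems reasonable. Chaperone blanks cover background activity, matched standards calibrate the rate, and scattering argues against large aggregates. Dilution leaves 0.9 µM chaperone and may release some client, but at 20 nM GAPDH, little reassembly should occur in one minute. That makes it a fair snapshot of previously active enzyme, and also means a folded but unassembled subunit would score just like an unfolded one. Native standards would not necessarily expose this even if incubated with chaperone, because intact tetramers keep their interfaces buried.

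So every control could pass, and I could conclude only that about 95% of the activity had not been recovered. The fraction that failed to fold could be most of the protein or very little. The peak at lower chaperone concentration does not decide it, since protection from aggregation followed by sequestration fits both cases. Nor would reactivation after a longer dilution, which both predict. We could end up mapping nearly native subunits while calling them arrested folding intermediates.

What separates these is protection within the subunit cores, which a small exchange experiment can measure. I would have you send only enough of the 90 µM condition for one short labelling pulse, compared with native GAPDH freshly mixed with the same chaperone concentration and a fully exchanged reference. If core peptides are substantially unprotected, we would proceed to the full map. If the cores look native and differences cluster at subunit contacts, I would treat it as an assembly block and drop that condition for this purpose. If the 45-fold chaperone excess obscures those peptides, we would repeat at the lowest concentration that still strongly suppresses recovery.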